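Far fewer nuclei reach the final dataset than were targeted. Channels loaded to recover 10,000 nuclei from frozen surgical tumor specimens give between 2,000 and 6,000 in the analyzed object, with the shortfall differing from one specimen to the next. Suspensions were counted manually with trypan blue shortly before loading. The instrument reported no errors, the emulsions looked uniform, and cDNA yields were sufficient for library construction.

Overcounting is the most likely explanation. Trypan blue stains debris as well as nuclei, and frozen tumors contain varying amounts of necrotic material, so you probably loaded fewer nuclei than you thought. Uniform emulsions make a clog unlikely, but adequate cDNA says little about numbers, because ambient RNA also amplifies.

First compare Cell Ranger's called count with the final count for each sample, and look at the barcode rank plot. That separates the main possibilities:

1. A low called count with a clear knee means too few intact nuclei went in. Count with DAPI or AO/PI in duplicate, aim for about 700 to 1,200 nuclei/µL, and mix immediately before loading. Use 1% BSA, low-bind tubes and a 30 to 40 µm filter to limit clumping, and count after filtering. Also check that you used the loading table, since recovering 10,000 takes roughly 14,000 to 17,000, depending on chemistry.

2. A low called count with a blurred knee suggests damaged or low-RNA nuclei are being lost in the background. Confirm that introns were included, and try CellBender on the raw matrix. Next time, trim necrosis, shorten lysis, include 0.2 to 1 U/µL RNase inhibitor and clean up through a sucrose or iodixanol cushion. Forcing the call to 10,000 mostly adds empty droplets.

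3. A called count near target with a small final object means the loss is in the analysis. Tally what each filter removes and set thresholds per specimen. Upper count limits can discard aneuploid tumor nuclei, while high minimums remove lymphocytes. A 5% mitochondrial cutoff can remove much of a necrotic tumor, because tissue dying in the patient can give high fractions despite good RNA. For such specimens, try a provisional ceiling near 50%, and check adjacent sections for cleaved caspase-3, since poor preparation also raises the fraction. Cluster the rejected barcodes to see whether they form real populations.

Before the next run, count one spare suspension by both trypan blue and fluorescence. Avoid simply loading extra across the board, since cleaner specimens would gain doublets. If debris persists, sort DAPI-positive nuclei and recount. Even good tumor preparations often fall somewhat short, and your existing 2,000 to 6,000 should describe the major populations, provided their proportions are plausible against histology.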